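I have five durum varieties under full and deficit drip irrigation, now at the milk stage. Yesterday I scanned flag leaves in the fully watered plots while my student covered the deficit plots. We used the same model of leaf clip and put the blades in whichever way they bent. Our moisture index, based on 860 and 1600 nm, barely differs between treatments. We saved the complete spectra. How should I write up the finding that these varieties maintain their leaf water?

Reporting maintained leaf water now could turn a handling difference into drought tolerance. A flag leaf's underside is brighter at 860 nm and darker at 1600 nm, which makes it score wetter. If your student scanned more undersides, that could hide real drying. The effect probably comes from structure or dry matter, since the strong water bands at 1400 and 1900 nm favor the top.

Go back this week and scan both sides of the same leaves in each treatment, labeling every scan. Plot underside minus top across wavelengths, then fit index ~ side × irrigation + variety, with random effects for plot and leaf. Don't subtract a single offset from yesterday's values, because the gap can vary with irrigation.

Also fit the PROSPECT leaf model to estimate equivalent water thickness. It should show little dependence on side, and if your pairs confirm that, it may rescue yesterday's spectra. Report the index from one side only.

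Evidence for this pattern is limited, so check some leaves against (fresh mass − dry mass)/area before writing.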